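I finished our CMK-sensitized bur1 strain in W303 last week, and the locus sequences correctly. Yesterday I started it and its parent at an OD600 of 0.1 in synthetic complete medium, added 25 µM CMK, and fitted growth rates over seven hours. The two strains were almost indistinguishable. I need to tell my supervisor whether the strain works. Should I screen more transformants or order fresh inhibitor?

Hold off on both, because a working strain can give exactly that curve. Bur1 inhibition in liquid can start wearing off within a generation or so, leaving most of your seven hours to recovering cells. On agar, the same strain may stay arrested for days.

Today, pour YPD plates with 10 µM CMK, added after the agar cools, and others with 0.1% DMSO. Equalize the two cultures and spot threefold dilutions on each, continuing to single colonies. Photograph them daily at 30°C for two to three days. A working mutant will grow on DMSO and hardly at all on CMK, while the parent grows equally on both. If the difference is marginal, titrate the drug in agar.

Meanwhile, give a log-phase culture 20 µM CMK and blot for Rpb1 linker phosphorylation at 0, 15, 60 and 90 minutes. Judge inhibition from the 15-minute lane. Reports from other groups are mixed, so use the later lanes to see whether your strain recovers. If it does, try redosing both strains every 20–30 minutes in longer experiments, and confirm by blot.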